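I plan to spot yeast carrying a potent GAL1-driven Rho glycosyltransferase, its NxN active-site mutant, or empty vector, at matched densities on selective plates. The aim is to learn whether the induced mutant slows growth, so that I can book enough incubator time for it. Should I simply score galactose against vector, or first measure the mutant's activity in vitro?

Score galactose. You're right to hesitate over a protein assumed to be disabled, since partial shutdowns mislead. A receptor blocker that silences one growth factor's signal, for instance, can leave part of another's running. With your kind of enzyme, even the mutant can stop growth on galactose, probably through leftover catalysis, so testing catalytic dependence may require comparing it with wild type on glucose.

That mistake arises only when you assign a cause to the inhibition. Your booking is the same whatever slows the cells. Spot fivefold dilutions from an OD600 of 1.0, incubate at 30°C for three to five days, and compare mutant with vector on galactose.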